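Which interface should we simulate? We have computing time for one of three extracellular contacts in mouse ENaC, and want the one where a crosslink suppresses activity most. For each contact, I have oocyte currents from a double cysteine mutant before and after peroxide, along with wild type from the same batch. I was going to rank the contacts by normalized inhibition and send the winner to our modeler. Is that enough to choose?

That ranking could select your most oxidation-sensitive cysteine. At some positions, peroxide causes a large, DTT-resistant loss through a single unpaired thiol. Wild type misses this, and because the extra loss depends on the site, it can reorder your candidates.

Record all six single mutants with peroxide, followed by a wash and DTT. Then test every construct on fresh cells with 1 µM copper sulfate for about 40 seconds, which can form links without inhibiting controls. Accept a link when the change requires both cysteines, persists through washing and reverses within a minute in 10 mM DTT. This recipe has support from just one pair, so verify it at each contact.

Rank using the reagent with the quietest controls. Taking R as the fraction of amiloride-sensitive current retained, score each contact as 1 − R_double × R_wildtype / (R_single1 × R_single2). Treat large corrections as rough.

Before dropping an unresponsive pair, apply 10 mM DTT alone for two to five minutes, since it may already be bonded. Also tell your modeler that whole-cell scores depend partly on how many channels link.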